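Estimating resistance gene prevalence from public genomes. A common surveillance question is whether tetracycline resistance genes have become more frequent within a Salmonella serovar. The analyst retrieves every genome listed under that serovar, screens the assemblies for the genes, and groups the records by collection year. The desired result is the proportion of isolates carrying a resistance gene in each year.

Each proportion depends on which isolates belong in the denominator. Retype them first, even with the database's own program, because stored calls may not reproduce and can admit a related serovar with different resistance genes. Group conflicts by antigen, build a tree of that antigen's locus with references and undisputed isolates, and cluster core genome allele profiles and gene content separately. Remove groups when fresh calls, tree and clusters all contradict the listing. A core genome MLST serovar label cannot decide, since it may give an antigenically different relative the listed name.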